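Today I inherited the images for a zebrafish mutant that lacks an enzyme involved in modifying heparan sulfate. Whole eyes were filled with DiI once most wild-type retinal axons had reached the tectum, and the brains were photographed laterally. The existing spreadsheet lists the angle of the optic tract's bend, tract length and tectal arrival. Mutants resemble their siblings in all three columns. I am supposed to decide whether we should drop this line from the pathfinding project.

I should measure how much of each tract continues past the bend before we drop anything. All three columns could look normal if many axons stopped there and the remainder finished the journey.

I will use a few controls to fix the bend's landmarks, the rule for tract edges and an endpoint short of the terminal arbors. On coded images, W1 will be the width at the bend, perpendicular to the fibers, and W2 the greatest width beyond it. I will compare W2/W1 between mutants and siblings, including every well-filled fish whose tectum is innervated. A tract that reaches the bend but sends nothing onward scores zero, and tracts that never reach it get a separate count.

If mutants score lower, I will inspect both widths, because spreading at the bend also lowers the ratio. Tips clustered there would support stalling, whereas scattered tips would call for older fish to test slow growth.

The ratio does not give the fraction of axons stalled. Its support comes from one frog choice point, so I need to confirm that our control segment is unbranched and gives consistent values.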